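A hasty reader, seeing a simulated neural network fail after its learned connection strengths are shuffled, credits everything to learned wiring. But shuffling can also leave busy neurons short of inhibition, probably destabilising activity. An untrained network with matched excitation and inhibition can perform almost as well.

Yeast researchers remove a protein's lysines so that it escapes disposal after stalling on ribosomes, and can aggregate. Yet lysine-free GFP accumulates poorly, possibly through misfolding, and plain extracts show no aggregates. Both interventions seem to take away more than was intended.

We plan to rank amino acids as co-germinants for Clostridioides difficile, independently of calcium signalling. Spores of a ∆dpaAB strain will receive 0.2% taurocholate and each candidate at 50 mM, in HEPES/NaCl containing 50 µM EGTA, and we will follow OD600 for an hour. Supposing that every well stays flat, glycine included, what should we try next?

This plan silences one function by withdrawing something wholesale. Whatever else relies on that thing fails too, and the readout cannot distinguish the losses.

| Case | Change | Target | Probable or possible casualty |
|---|---|---|---|
| Network | Shuffling | Learned wiring | Stable activity |
| Yeast | Lysine removal | Disposal | Folding |
| Spores | Chelation | Calcium signal | Trace calcium function |

Flat wells would make useful amino acids look helpless without the calcium signal. The yeast remedy is to change proteins, but here the two functions separate by dose.

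Germination appears to need low-micromolar calcium, probably as a cofactor, whereas calcium as sole co-germinant needs about 2–5 mM for a half-maximal response. Repeat the ranking in ordinary buffer with no added calcium and no EGTA. Expect glycine to lower OD600 by 10–15%. Separately, titrate EGTA from zero to 50 µM with glycine. At the lowest largely blocking dose, typically near 5 µM, compare no addition, EGTA, equimolar CaCl2 and both. Rescue, without stimulation by calcium alone, would support a trace requirement.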